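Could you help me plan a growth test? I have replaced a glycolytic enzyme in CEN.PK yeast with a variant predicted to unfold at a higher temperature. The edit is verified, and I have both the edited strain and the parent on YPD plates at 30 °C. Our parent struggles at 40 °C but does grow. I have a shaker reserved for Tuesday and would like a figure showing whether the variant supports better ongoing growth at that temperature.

Reserve the shaker for the whole week. Tuesday's cultures may look identical even if your variant works, because a heat advantage can take a couple of days to emerge. Carryover of proteins and membranes made at 30 °C is a plausible, unproven reason.

On Monday, pick five colonies of each strain into separate 30 °C precultures. On Tuesday, inoculate each into 20 mL of YPD at OD600 0.1 and shake at 200 rpm and 40 ± 0.5 °C. At the same hour every day, weekend included, measure each flask and reseed it at 0.1. Divide 2 by the OD600 to get the millilitres to transfer, and make up to 20 mL with fresh YPD.

Your figure should show 24-hour density against passage for all lineages, through seven passages. Keep going if either strain is still trending, since the delay is poorly established across backgrounds. Plan on one mean per lineage from the last three settled passages, and apply a two-sided Welch's t-test. Run the same series at 30 °C if you want to claim that the effect is specific to heat.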